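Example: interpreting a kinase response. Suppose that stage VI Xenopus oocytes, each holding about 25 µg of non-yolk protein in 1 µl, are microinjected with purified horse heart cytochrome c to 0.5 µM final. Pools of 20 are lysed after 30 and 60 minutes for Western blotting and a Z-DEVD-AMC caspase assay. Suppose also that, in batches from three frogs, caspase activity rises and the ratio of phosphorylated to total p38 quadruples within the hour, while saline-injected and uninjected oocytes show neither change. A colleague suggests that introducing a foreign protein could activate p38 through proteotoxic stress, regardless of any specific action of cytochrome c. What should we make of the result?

Cytochrome c in the cytosol acts as a specific signal. It binds Apaf-1, prompting assembly of the apoptosome and activation of caspase-9 and then caspase-3, which cleaves Z-DEVD-AMC. Because this cascade amplifies its input, very little protein is needed. Proteotoxic stress, by contrast, requires enough misfolded or aggregating protein to burden the cell's chaperones and degradation machinery.

The colleague's suggestion can be weighed with a short calculation. A concentration of 0.5 µM in 1 µl is 0.5 pmol, which at about 12.4 kDa is roughly 6 ng. Against 25 µg of non-yolk protein, that is about 0.025%, or one part in 4,000. Cytochrome c is also small, highly soluble and stably folded, and the horse protein closely resembles the frog's own. Oocytes routinely tolerate injections of comparable or larger amounts of foreign protein. So slight an addition of a native protein is not a plausible folding burden, whereas it is ample to engage Apaf-1, as the rise in caspase activity indicates.

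The straightforward reading stands. The saline controls exclude the puncture and injected volume, the ratio to total p38 excludes a simple change in abundance or loading, and the response recurs in three frogs. Cytosolic cytochrome c activates caspases and raises p38 phosphorylation about fourfold within an hour. Whether p38 lies downstream of the caspases is the next question, and co-injecting a caspase inhibitor would address it.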